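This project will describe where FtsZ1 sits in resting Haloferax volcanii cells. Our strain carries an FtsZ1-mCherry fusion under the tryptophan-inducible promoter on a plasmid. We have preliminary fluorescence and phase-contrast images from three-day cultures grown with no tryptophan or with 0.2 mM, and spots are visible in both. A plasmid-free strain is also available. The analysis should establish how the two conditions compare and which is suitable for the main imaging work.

The main outcomes will be spot brightness, spots per cell and persistence during regrowth. The share of cells with foci cannot decide the question, because the promoter leaks in stationary phase and little protein is probably needed for a spot. That share may match even when uninduced cells hold several small spots and induced cells hold one about ten times brighter.

1. We will confirm that the strain carries trpA and prepare tryptophan-free precultures, since supplementing an auxotroph would induce expression. Both three-day conditions will be repeated from these, using the same plasmid.
2. We will fix common acquisition settings that span at least a tenfold intensity difference without saturation.
3. We will report spot number, size and intensity beside the share of cells with foci. Rings will form a separate category.
4. We will calculate cellular intensity as mean pixel value minus background and plot it logarithmically with the plasmid-free control.
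5. Figures will show a shared display range and a labelled, rescaled panel, so that uninduced cells do not appear empty. Its maximum will start near one tenth of the induced maximum above background and be adjusted from our measurements.
6. We will dilute both stationary cultures into fresh medium at their original tryptophan levels. Parallel portions of the uninduced culture will be induced at dilution, across 0 to 0.25 mM.
7. We will image at 0, 6, 12 and 18 hours. Uninduced spots should give way to rings around 6 hours and clear by about 12. The uninduced samples at 12 to 18 hours will be our low baseline, although faint rings may remain.
8. Wherever single bright foci persist, we will suspect inclusion bodies and reduce or shorten induction. Such cells will not serve as our reference for normal localization.

The expected ratio and timing rest on limited evidence from one fusion in differing plasmid backbones, so our measurements will replace them. Without biochemical confirmation, we will describe aggregation only as probable.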